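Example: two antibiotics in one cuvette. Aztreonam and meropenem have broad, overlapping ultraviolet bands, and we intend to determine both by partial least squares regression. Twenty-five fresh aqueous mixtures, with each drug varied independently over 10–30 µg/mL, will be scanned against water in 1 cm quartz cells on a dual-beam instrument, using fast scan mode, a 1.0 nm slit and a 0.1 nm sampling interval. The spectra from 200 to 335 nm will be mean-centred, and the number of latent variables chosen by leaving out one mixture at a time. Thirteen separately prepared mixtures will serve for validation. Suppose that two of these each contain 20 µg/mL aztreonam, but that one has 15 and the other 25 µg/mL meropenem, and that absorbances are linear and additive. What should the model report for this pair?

Let's follow the drugs from flask to prediction. Both dissolve at these concentrations, and no extraction or filtration leaves any behind. Meropenem can hydrolyse, but appreciable loss in plain water takes hours or longer, while fresh mixtures are scanned within minutes.

In the cuvette, their absorbances add. Subtracting one spectrum of our pair from the other therefore cancels aztreonam and leaves the spectrum of 10 µg/mL meropenem. Because the drugs have different spectral shapes and vary independently in calibration, the model learns an aztreonam weighting that ignores this difference.

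Could sampling every 0.1 nm mislead us? With a 1 nm slit, our 1,351 points are highly redundant, but redundancy adds no false signal. Noise would have to rival the concentration-dependent changes to steer the fit, and we have roughly thousandths of an absorbance unit against tenths. We also leave out whole mixtures and validate on separate preparations, so memorised noise earns no credit.

We should get about 20 µg/mL aztreonam for both mixtures, with about 15 µg/mL meropenem in one and 25 µg/mL in the other. Two latent variables should essentially suffice, with errors of roughly a few tenths of a µg/mL.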